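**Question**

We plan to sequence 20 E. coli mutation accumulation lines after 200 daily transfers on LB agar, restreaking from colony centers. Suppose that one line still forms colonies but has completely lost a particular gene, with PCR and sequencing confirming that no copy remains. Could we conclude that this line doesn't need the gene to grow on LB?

**Best answer**

You're always sampling one region, which can enrich for whatever thrives there. Center picking gives slower, more stress-tolerant lines than edge picking, probably because colony interiors starve. It might even favor your deletion. If you were estimating how often such mutations arise, or their average cost, you'd need to propagate from whole, resuspended colonies.

But that bias misleads only when the lines must be representative, and your claim concerns what one line can do. No picking habit can make a cell form colonies without a gene that it needs to form them.

So yes, the gene would be dispensable in that line under those conditions. Go ahead with your usual transfers.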